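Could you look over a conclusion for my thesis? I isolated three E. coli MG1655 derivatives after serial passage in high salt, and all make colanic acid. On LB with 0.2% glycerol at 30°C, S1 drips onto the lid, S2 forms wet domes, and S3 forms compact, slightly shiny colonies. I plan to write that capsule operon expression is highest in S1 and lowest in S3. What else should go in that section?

Please hold that sentence, because S3 could have the highest expression by a wide margin. S1 may drip because it sheds its polymer, while S3 may keep its own attached. Evidence for this pattern is limited, so for now write, "The isolates differed in mucoidy, and their relative expression was not determined." Then test it as follows.

1. Grow the isolates and MG1655 in the same medium without agar at 30°C, taking exponential and stationary samples.

2. Centrifuge 1 ml at 3,300 × g for 10 minutes. If much of the original turbidity remains at mid-depth, suspect anchored capsule and extract RNA from whole culture. Decanting could lose the cells you most need.

3. Quantify *wza* and *rprA* by RT-qPCR. Subtract the 16S rRNA Ct from each target Ct, then subtract the corresponding difference for MG1655. With efficiencies near 100%, this ΔΔCt gives fold expression as 2^(−ΔΔCt). Rank by *wza* within each phase.

4. Delete *wcaJ* or *rcsB* to confirm that both the slime and any poor pelleting disappear.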